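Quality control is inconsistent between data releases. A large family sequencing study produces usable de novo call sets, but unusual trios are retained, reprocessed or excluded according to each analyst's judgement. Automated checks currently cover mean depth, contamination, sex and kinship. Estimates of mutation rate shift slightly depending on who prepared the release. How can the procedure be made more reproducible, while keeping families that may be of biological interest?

Replace analyst discretion with a versioned decision procedure, and decide separately whether a family stays in the resource and whether it contributes to the mutation rate. An unusual family can then be kept without shifting the estimate.

Your current checks mostly assess samples, so I would add these checks on the calls:

- Measure the fraction of the genome callable in all three members, and use it in each trio's denominator.
- Compare the de novo count with that expected from parental ages and callable size, flagging departures beyond about three standard deviations under an overdispersed model. Refit after removing artefacts, since extreme counts can hide real outliers.
- Record allele fractions, mutation spectrum, genomic clustering, parental alternate reads and the proportion of calls that are known polymorphisms.

Give each flag a fixed response:

- A genome-wide excess of known polymorphisms prompts a check of parental coverage and file completeness, followed by one round of reprocessing or resequencing.
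- Low allele fractions or a damage spectrum prompt a new extraction, ideally from another tissue.
- Regional clustering prompts a check for failed jobs, copy number changes and parental loss of heterozygosity. Occasionally a dominant clone in a parent's blood has lost part of the transmitted haplotype, so hundreds of inherited variants look new and pass the usual filters. If so, mask the region from both calls and denominator, and keep the trio if the remaining count fits the parents' ages.
- An excess of novel calls near 50% allele fraction, spread across the genome, prompts phasing and independent validation, since this may be true hypermutation.

Assign each trio a status of pass, pass with masked regions, unresolved, technical failure or validated biological outlier, with a reason code. A high count alone should never establish failure. Include validated outliers in the primary rate, and always report the estimate without them too. Overrides should need a second reviewer who has not seen the effect on the rate.

Pin the software, reference and thresholds in a containerised workflow, and rerun a fixed benchmark set for every release, including past awkward cases. Before adopting the rules, have two analysts apply them independently to 30 or so trios. Their disagreements will show where the wording needs tightening, and comparing old releases on shared trios will show whether the drift came from inclusion or processing.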